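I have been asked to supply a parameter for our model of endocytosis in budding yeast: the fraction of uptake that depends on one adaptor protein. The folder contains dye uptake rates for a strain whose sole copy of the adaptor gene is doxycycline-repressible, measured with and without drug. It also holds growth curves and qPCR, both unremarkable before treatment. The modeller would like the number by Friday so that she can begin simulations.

A strain running on a substitute promoter can be a partial mutant even with that promoter switched on. Ordinary growth and qPCR cannot tell me whether uptake is intact. If it is already slow, using 1 − R/U, where R is the repressed rate and U the untreated rate, would make the adaptor too unimportant in every simulation.

I need the wild-type rate, W. I will request one session covering the parent, this strain and a derivative carrying the gene with its own promoter and terminator, each in replicate cultures with and without drug. After dividing R by the parent's treated/untreated ratio, I will calculate 1 − R/W. That may still be an underestimate, since repression can leave some protein.

If U/W is convincingly near 1, the existing data will serve. If it is low and the native copy restores uptake, the gap belongs in the parameter. Without rescue, I must check the constructs and background. I also want a second transformant.

I cannot predict which outcome we will get. Friday's number will be labelled provisional, describing only this strain's response to doxycycline.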